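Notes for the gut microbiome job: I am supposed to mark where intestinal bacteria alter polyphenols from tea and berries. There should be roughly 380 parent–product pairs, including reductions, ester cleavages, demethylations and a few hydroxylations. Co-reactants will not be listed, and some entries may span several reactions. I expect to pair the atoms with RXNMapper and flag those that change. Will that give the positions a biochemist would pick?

I cannot assume so. In MetaQSAR, a mammalian collection, this approach matches experts exactly in about half of reactions. LocalMapper and maximum common substructure (MCS) alignment, which overlays the shared skeleton, reach two thirds. The gap is not established for gut bacteria, but if it carries over I would be accepting avoidable errors.

First I will set aside multi-reaction entries by hand. Then I will run RXNMapper and MCS on about 100 pairs, hydroxylations included, and inspect the maps wherever labels differ. Rare differences mean I keep RXNMapper, though both could miss expert sites. Correct maps with unsuitable labels mean I change the labelling rules. Wrong maps that MCS gets right mean I switch. If both fail, I will try adding missing co-reactants and remapping, then hand-label what remains.

Rules deserve most of my effort, because MCS with AutoSOM's rules exceeds 90% on MetaQSAR. They run as follows.

1. Standardise charges and tautomers, and test for simple addition or loss of non-hydrogen atoms.
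2. For additions, mark atoms gaining a neighbour, first detecting glutathione conjugates and marking the atom receiving sulfur.
3. For losses, mark the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, mark the carbonyl carbon.
4. For the remaining, complex cases, mark hydrogen or charge changes if skeletons match. Otherwise, loosen the MCS and mark changed environments.
5. Include symmetry-equivalent atoms.

I will review complex cases most closely and hand-check 140 random reactions, giving a five-point margin at 95% confidence if accuracy is near 90%. Exact, partial and neighbour-only matches get separate counts.

My labmate asks, "Does anyone actually know why RXNMapper does worse?"

The cause is unconfirmed. It sometimes pairs an existing atom with a newly added one, perhaps because it learned mainly from balanced reactions. Inspection reveals bad maps whatever their origin, so I will start with the 100 pairs.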